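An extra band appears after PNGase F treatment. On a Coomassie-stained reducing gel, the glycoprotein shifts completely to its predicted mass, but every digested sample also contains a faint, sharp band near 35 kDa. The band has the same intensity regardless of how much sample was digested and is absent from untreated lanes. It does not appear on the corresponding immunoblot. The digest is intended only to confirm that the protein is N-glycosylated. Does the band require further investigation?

No. The band is almost certainly PNGase F itself, which runs at about 35 kDa. Each digest receives the same amount of enzyme, which explains the constant intensity, and the band's absence from both the untreated lanes and the immunoblot fits as well.

The complete shift to the predicted mass confirms that your protein is N-glycosylated, so the experiment has done its job. Simply label the band as PNGase F in the figure legend. If the gel is going into a publication, an enzyme-only lane on the next run will make its identity obvious to readers.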